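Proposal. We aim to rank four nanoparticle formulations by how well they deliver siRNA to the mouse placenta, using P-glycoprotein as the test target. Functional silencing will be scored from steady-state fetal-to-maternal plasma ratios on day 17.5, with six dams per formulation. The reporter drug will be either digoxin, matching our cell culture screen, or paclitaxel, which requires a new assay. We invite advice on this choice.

Review. A ranking needs a wide span between no effect and full effect. That span shrinks whenever the reporter can reach its destination without encountering the target.

Your target lies between two syncytial layers coupled by gap junctions, an arrangement that ordinary cultures lack. Digoxin, being narrow and slow through membranes, probably uses those junctions. All four formulations would be squeezed between no change and about 1.4-fold, and noise could pick your winner.

The new assay is worth developing, because bulky, lipophilic paclitaxel extends the range to roughly sevenfold. Validate it to 0.2 ng/mL, and infuse about 3 µg/h subcutaneously for 48 hours, confirming steady state. Measure fetal and maternal protein binding by equilibrium dialysis for each formulation, and rank on the unbound ratios.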